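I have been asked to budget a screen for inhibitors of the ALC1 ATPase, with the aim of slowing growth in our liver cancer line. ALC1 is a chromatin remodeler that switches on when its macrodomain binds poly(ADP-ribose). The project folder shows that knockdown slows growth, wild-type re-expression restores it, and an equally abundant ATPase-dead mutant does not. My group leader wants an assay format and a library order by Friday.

The screen only pays off if growth needs ATP hydrolysis, and that premise rests on one failing mutant. Its substitution might also jam the protein in a shape that binds partners badly, which our blot would miss. We could find excellent inhibitors that leave growth untouched.

So I first need ALC1 disabled in other ways. Another ATPase-site change could carry the same flaw. I will request a single substitution at a macrodomain residue that contacts poly(ADP-ribose), plus a fragment lacking the ATPase with the binding regions whole. We will deplete through the untranslated region, match expression, and record each variant's stimulated activity alongside growth. I cannot assume that the macrodomain mutant is inactive.

If even one inactive variant restores growth, I will check for residual activity and try the fragment in knockout cells. Should rescue hold up, removing the protein becomes a better aim than blocking hydrolysis. If every route fails, the screen is a reasonable bet, though still unproven.

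Friday's budget will fund these constructs first and make the library order conditional.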